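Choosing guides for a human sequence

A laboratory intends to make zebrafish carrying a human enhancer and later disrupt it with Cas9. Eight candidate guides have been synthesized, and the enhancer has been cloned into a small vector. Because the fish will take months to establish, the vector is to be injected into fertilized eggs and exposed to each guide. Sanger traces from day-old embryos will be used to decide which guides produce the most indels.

Most workers would begin by lysing whole embryos. However, injected plasmid appears to remain largely cytoplasmic, whereas editing is mainly nuclear. If only nuclear copies are edited, observed editing equals nuclear editing multiplied by the nuclear fraction of plasmid. Active guides can therefore seem inert, and washing embryos cannot help.

Purify nuclei instead. Deliver 10 pg of vector to the cell, followed by about 3 fmol of Cas9 ribonucleoprotein to the yolk, twice the amount for chromosomal targets. At 24 hours, grind 20 dechorionated, washed embryos in 20 µL of 20 mM HEPES (pH 7.6), 125 mM NaCl, 5 mM MgCl₂ and 100 mM glycine. Centrifuge at 10,000 × g. Pellet the material twice more at 5,000 × g, each time from 200 µL of buffer through 200 µL of 1 M sucrose in PBS. Every spin lasts 8 minutes at 4°C. Extract the pellet's DNA, amplify with backbone primers, and compare guides using TIDE.

Validation remains sparse, so include a cloned endogenous target with a proven guide. Its editing should fall somewhat below that of its chromosomal counterpart.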